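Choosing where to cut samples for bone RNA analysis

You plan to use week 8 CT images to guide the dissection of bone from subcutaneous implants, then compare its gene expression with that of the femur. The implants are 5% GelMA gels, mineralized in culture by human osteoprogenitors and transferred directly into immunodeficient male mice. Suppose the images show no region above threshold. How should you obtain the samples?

**Likely cause.** The implants received no BMP-2. Under mouse skin, these gels lose their cultured mineral over a few weeks and form no bone without it. An empty week 8 image is the expected outcome.

**Why the obvious adjustments fail.** Lowering the threshold until something appears would direct you to residual gel and soft tissue, and your expression comparison would not be between two bones. Waiting longer does not produce bone. Harvesting in the first weeks catches the mineral while it is visible, but that signal does not mean bone has formed.

**Correction.** Provide BMP-2 when the gels go in. It induces bone at this normally non-bone-forming site, and mineralized volume then builds for about two months. The resulting tissue contains marrow and both human and mouse bone, with a mouse-derived shell, so assign sequencing reads to both species.

**Action.** Prepare a new cohort, loading every 65 µL gel at implantation with 22.5 µg BMP-2 in 40 µL fibrin glue as the starting dose. Dissect the RNA samples from those implants using their week 8 scans.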